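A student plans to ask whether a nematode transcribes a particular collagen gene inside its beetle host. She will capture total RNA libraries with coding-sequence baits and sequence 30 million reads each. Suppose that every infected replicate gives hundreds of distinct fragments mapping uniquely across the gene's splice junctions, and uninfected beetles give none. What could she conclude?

She is relying on one enrichment step to exclude a very abundant background, and whatever slips through uses up reads. In eukaryotic capture from total RNA, leftover rRNA can reduce the countable share of target reads to 20-30%, versus roughly 50% with poly(A) selection. The reason is unknown and reports conflict, so that share needs checking whenever a conclusion depends on a gene going undetected.

Her conclusion would rest on a gene being found. Wasted reads can hide a transcript, but cannot supply hundreds of unique matches to it. The splice junctions exclude genomic DNA, and the uninfected controls exclude the beetle. Even if most of her reads were ribosomal, the answer would stand. She can use the libraries as planned and, given that result, report that the gene is transcribed in the host.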